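Two-photon power calculations are meant to balance imaging speed against fading. The cubic bleaching rule drawn from other dyes exaggerates fading for the DNA stain DAPI in fixed specimens near 590 nm, which rises no faster than power squared. The cause is unknown.

Gene-delivery doses, designed to reach many cells, likewise overshoot when the aim is a few brain vessel lesions in newborn mice. Lesions need only rare events, and newborn vessels are possibly unusually susceptible. Each expectation stays too near its original setting.

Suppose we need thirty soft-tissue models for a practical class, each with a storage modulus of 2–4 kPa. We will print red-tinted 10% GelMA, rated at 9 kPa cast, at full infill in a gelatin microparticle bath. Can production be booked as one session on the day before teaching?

Castings supply the expectation here, as other dyes and ordinary doses did above. A threefold allowance puts the models comfortably in range, but leaves them too like castings. All thirty could prove too soft, with no time to replace them.

Bath prints can be more than sixteen times softer than castings, probably because incorporated particles melt out. Schedule as follows.

1. Divide the cast modulus by 15–20, and provisionally expect about 0.5 kPa.
2. Book three independent pilot batches well ahead.
3. Measure released prints beside castings at 37 °C.
4. Reserve time to change the ink or fabrication route, and book production once measured samples meet the range.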